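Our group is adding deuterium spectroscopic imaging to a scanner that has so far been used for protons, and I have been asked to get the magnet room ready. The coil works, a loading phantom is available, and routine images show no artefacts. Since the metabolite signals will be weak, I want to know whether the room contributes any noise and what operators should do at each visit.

The usual check is to record noise with the lights on and off, but that is blind to anything present both times. Normal controls can leave drivers and power supplies running behind dark lamps, and good proton images do not exclude interference at the deuterium frequency. I therefore need to measure everything against the lighting circuit disconnected at its breaker.

First I will get facilities to trace and label the breaker, which could be in the technical room. They must agree to operators switching it and verify that ventilation, oxygen monitoring, emergency lighting and the intercom will still work.

Next I will put the phantom in the coil, close the RF door and sample deuterium noise with no transmission, holding bandwidth and gain steady. I want three conditions: illuminated, switched off normally and disconnected. Going round them more than once will separate real changes from drift. I will look at the spectrum and standard deviation per channel, then at covariance across channels.

The cost follows from R = standard deviation in the tested condition / standard deviation when disconnected. SNR scales as 1/R and the necessary averaging as R². Even a ratio of 1.1 would mean about a fifth more scanning. This advice originates from just one 7T facility, so only my own measurements can tell me the size here. If disconnection changes nothing repeatably, we can use the switch. Any lighting refit means testing again.

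Otherwise, each visit will go like this.

1. I make the participant comfortable, explain that it will be dark and shut the door.
2. I turn off the labelled breaker, whether or not the lamps are lit.
3. I make sure I can still monitor them, then compare a quick noise scan with a breaker-off reference of similar loading. If it is high, I examine the door seal and other powered devices.
4. I keep the circuit off until acquisition ends, and restore it before fetching them.

Noise prescans and calibration phantoms must share that room state, because phantom-derived coil weights presume similar noise covariance in the participant.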